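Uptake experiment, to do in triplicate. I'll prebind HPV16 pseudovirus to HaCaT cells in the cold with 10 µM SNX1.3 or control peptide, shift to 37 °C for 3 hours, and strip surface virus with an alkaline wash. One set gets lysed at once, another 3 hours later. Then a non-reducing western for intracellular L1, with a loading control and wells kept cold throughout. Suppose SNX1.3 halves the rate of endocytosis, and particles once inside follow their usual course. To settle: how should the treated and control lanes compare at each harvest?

Cold binding gives both groups the same starting pool, and the alkaline wash leaves only internalized L1. Wells kept cold should be nearly blank. HPV16 enters slowly and asynchronously, with a half-time of several hours or more, so controls will not have exhausted their surface virus by 3 hours. Taking a rough half-time of 4 to 10 hours, halving the rate gives about 53 to 56% of control uptake.

Intracellular L1 also depends on destruction, so could faster degradation distort the comparison? It would require SNX1.3 to change what happens after entry, and here internalized particles follow their usual course. Both groups should lose about the same fraction. The wash also removes the supply of surface virus, so treated cells cannot catch up during the chase.

At the first harvest, treated lanes should show roughly half the control L1 after loading correction, with the same band pattern. Three hours later, intact L1 should be fainter in both as capsids are processed, and the treated lanes should still be about half as strong as their controls.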